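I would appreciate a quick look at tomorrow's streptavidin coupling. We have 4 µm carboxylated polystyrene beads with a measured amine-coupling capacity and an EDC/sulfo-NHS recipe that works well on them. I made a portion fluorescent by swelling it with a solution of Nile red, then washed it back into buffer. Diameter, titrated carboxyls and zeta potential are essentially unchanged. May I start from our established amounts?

Titration counts every acid group that protons reach, whereas coupling uses only those open to larger molecules. That gap widens when oleate-capped nanocrystals collect on a bead's surface and apparently block its carboxyls. Your label is Nile red, a small neutral dye, so there are no nanocrystals or oleate ligands to cause this. Go ahead with the amounts established for the undyed beads. Activate, add your normal streptavidin dose per mg, wash, and check biotin binding as you would for any batch.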